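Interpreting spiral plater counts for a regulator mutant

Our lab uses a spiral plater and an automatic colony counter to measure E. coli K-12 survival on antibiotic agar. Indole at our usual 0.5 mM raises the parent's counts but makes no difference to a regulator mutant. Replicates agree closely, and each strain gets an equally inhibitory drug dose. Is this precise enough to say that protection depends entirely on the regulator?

Best answer: Your precision tells you about 0.5 mM only. Losing a gene can shift the amount of indole that protects, and no counter can detect a peak at a concentration you did not pour.

Keep your matched drug doses and spiral both strains onto 0, 0.1, 0.25, 0.5 and 1 mM indole, with an antibiotic-free partner for every plate. Give each concentration its own container, because indole vapour carries protection between plates, and count after the same interval. Divide each drug count by its partner's count, divide that fraction by the zero-indole fraction, and plot the log10 against indole. Record blank plates as detection limits and mark levels where indole itself hinders growth.

If the mutant's line is flat, widen it to 0.05 mM and, growth permitting, 2 mM, and test nearby drug doses. A repeatable rise anywhere excludes complete dependence, provided that retesting rules out stably resistant colonies. A persistently flat line, corrected by complementation, supports dependence over that range. The precedent is mainly qualitative and from Pseudomonas, so K-12 needs its own measurement.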